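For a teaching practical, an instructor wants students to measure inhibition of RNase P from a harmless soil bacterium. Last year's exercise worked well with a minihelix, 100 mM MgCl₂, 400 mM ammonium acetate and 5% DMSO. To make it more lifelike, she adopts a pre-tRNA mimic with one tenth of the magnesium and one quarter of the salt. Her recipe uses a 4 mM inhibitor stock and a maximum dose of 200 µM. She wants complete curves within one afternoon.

Question 1. Which unchanged ingredient could spoil the practical?

The DMSO could. Tolerance is a property of the whole reaction, so RNase P may accept 30% with a minihelix in concentrated buffer but only about 2% with a mimic and fewer ions. Students who normalize to vehicle would overlook the resulting slowdown.

Question 2. How should she check beforehand?

She should run the revised reaction without inhibitor at 0, 0.5, 1, 2, 5 and 10% DMSO, then divide every initial rate by the first. Values near one mark acceptable levels. Few bacterial enzymes have been characterized this way, so her own measurement decides the matter.

Question 3. What should change if her limit is 2%?

The solvent percentage equals 100 × maximum dose / stock concentration, so she needs a 10 mM stock to deliver 200 µM. Otherwise, she can dissolve fresh inhibitor in PEG 200, confirm solubility, and test PEG across the same range. Either way, the class should sample during the linear phase and include a tube without solvent.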